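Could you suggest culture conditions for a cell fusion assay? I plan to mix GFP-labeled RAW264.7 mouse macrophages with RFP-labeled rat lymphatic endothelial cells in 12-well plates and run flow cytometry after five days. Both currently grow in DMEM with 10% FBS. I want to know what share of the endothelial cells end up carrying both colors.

Take the serum away once the cells have attached. Seed overnight in DMEM with 5% FBS, rinse three times with DPBS, and culture for five days in serum-free, low-glucose DMEM with 1% low-endotoxin, fatty-acid-free BSA. With at least one rat lymphatic line, roughly 30% of endothelial cells become double-positive this way, whereas 10% FBS leaves under 2%.

Cell death and engulfed debris could inflate that percentage, so count and image both conditions once. Keep BSA if it gives more double-positive cells per well, most with both colors throughout one cytoplasm and multiple intact nuclei.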